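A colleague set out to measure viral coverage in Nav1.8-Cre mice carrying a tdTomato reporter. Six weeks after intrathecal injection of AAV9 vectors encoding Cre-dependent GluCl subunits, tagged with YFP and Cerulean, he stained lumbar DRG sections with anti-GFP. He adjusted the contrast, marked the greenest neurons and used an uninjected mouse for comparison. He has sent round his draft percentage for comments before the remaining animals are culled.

I would hold that percentage back. With this delivery, tagged GluCl can be too faint to score even after immunostaining, possibly because a membrane fusion accumulates less than soluble GFP. Picking the greenest cells gives a count that depends on the contrast and is probably low. The most important change is to count tag mRNA by amplified in situ hybridisation, which does not rely on protein abundance.

1. Before the cull, obtain an RNAscope kit, an eGFP probe and both control probes. The eGFP probe recognises YFP and Cerulean, but verify the match if they were recoded.
2. Cut fixed cryosections, keeping everything RNase-free.
3. Treat with hydrogen peroxide and protease, then hybridise at 40°C for two hours. Run matching sections with the negative probe for background and the positive probe for RNA quality.
4. Amplify, develop with a tyramide fluorophore distinguishable from tdTomato, and add a neuronal costain.
5. Acquire all images at the same settings, outline the neurons and measure each one's probe intensity. Accept those above the negative-probe mean plus two standard deviations.
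6. Score roughly 300 or more neurons per mouse, and divide the positives by that total.
7. Repeat in Cre-negative mice given the same viruses, injecting some if necessary. His uninjected mouse contains no vector and says nothing about leak.
8. Confirm that positives mostly carry the Cre reporter or have small to medium cell bodies, and probe the spinal cord for spread.

The legend should say "neurons containing mRNA for either subunit". The probe cannot tell the tags apart or demonstrate an assembled, working channel.

The concern about antibodies rests on limited, qualitative evidence, so I cannot say how far off his figure is. He can keep using the stain if it gives clearly separable cells in injected tissue and agrees with hybridisation on adjacent sections.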